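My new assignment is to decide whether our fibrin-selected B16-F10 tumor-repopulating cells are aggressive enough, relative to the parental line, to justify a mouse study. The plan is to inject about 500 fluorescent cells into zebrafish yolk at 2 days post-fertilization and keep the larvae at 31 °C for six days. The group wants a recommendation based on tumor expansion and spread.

Ordinarily I would divide the last reading by the first, but here that could make two growing populations look as though neither grew. By day 3, parental B16 gains roughly two-thirds and repopulating cells more than double. Both drop abruptly by day 4 and decline through day 6, while some survivors keep spreading. My recommendation has to distinguish those behaviors.

First, I need a pilot, because this outcome varies between labs. I'll graft yolk and the perivitelline space at 31 °C and follow both daily, without presuming a peak. If only the perivitelline grafts grow, the comparison moves there.

Second, I'll photograph each larva every day from day 0 to day 6. Burden will be projected tumor area × mean fluorescence, calibrated to cell number and divided by its day 0 value.

Third, wherever a curve peaks, I'll report growth as peak/initial and persistence as final/peak. A graft that doubled and then halved would score 2 and 0.5, whereas its endpoint ratio of 1 would suggest that nothing had happened. Curves without a peak keep final/initial.

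Fourth, to maintain yolk grafts past day 3, I'll give both populations dexamethasone at a dose the larvae tolerate, with matching vehicle groups. It prevents the drop and leaves more cells on days 5 and 6. It probably works by damping host immunity, but it could act on the tumor itself, so I won't describe better persistence as immune evasion.

Fifth, I'll count distant foci apart from total burden. To distinguish vessel exit from growth, I'll inject about 200 to 300 cells into the pericardium of separate larvae and measure the extravasated fraction of tumor area in the tail at 12 hours.

I'll base the mouse decision on growth, persistence and spread as three separate results.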